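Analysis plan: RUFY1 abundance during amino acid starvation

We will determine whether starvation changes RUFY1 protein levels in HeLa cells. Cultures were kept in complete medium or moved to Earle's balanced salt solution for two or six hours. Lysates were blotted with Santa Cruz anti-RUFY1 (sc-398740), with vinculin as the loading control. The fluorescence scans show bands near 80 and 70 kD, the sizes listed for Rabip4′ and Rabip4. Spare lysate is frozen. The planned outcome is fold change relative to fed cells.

The outcome will be calculated from the 80 kD band alone. In HeLa lysates, the 70 kD band detected by sc-398740 persists after RUFY1 knockdown and is considered non-specific, although it matches the short isoform in size. Adding it would inflate abundance and understate any response to starvation. If a constant lower band supplied half of the summed signal in fed cells, a true fall to 0.5 would read as 0.75.

1. We will confirm band identity for our antibody lot by running spare lysate beside HeLa cells given either non-targeting siRNA or siRNA against a region shared by all RUFY1 isoforms. This check is needed because the published evidence comes from one study in one cell line.
2. We will box the 80 kD band in unsaturated images and place a background box nearby. Neither box may touch the 70 kD band. Samples in which the bands merge will be rerun with longer electrophoresis.
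3. With bands displayed bright on dark, signal will be calculated as area × (band mean − background mean). Vinculin will be measured in the same way.
4. Each 80 kD signal will be divided by its lane's vinculin signal. That ratio will be divided by the mean ratio of the fed samples on the same membrane.
5. The same boxes will be applied to the knockdown lane, where the value should drop sharply. If much remains, we will investigate incomplete depletion or stray signal in the box before interpreting the time course.
6. Figures and text will describe the result as "long-isoform RUFY1 (Rabip4′)" and give the antibody's catalog number.

The long isoform predominates in HeLa, but a little short isoform could be hidden beneath the unidentified cross-reacting protein. We will therefore make no claim about total RUFY1, which would require an antibody validated for both isoforms.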